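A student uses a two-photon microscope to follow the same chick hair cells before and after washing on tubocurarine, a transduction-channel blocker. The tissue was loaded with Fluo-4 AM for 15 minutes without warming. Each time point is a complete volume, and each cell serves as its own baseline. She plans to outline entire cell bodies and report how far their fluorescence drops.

**Will whole-cell outlines capture the full drop?**
No. They include upper-soma dye that appears to be held in organelles and keeps glowing when the channels close.

**Do gentle loading, optical sectioning or paired baselines solve this?**
No. Gentle loading only reduces trapping, and the unresponsive signal enters both readings. If it supplies half the baseline, a true 50% fall reads as 25%.

**What should she outline?**
She should outline each soma's lower half, clear of puncta, and divide its mean intensity after block by its baseline. Expect about half to remain.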